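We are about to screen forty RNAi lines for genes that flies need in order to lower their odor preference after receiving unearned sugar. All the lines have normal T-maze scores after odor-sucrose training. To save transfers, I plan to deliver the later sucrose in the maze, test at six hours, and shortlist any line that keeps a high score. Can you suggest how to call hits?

Fix the sugar delivery before choosing a cutoff. Even normal flies keep their preference after sucrose in the maze, so nearly every line could look like a hit.

At three hours after training, transfer the flies for five minutes into agar vials matching their starvation housing, lined with dried sucrose paper. Give each line a parallel plain-paper group, then return everything to sugar-free agar. Keep odors out, because a novel smell during feeding protects the memory and would also create false hits. Do not substitute multiwell plates without validating them against vials. Being unlike the training chamber is not what counts, since vial-trained flies respond in vials too.

The effect rests on one laboratory's work, so reproduce it in your genetic controls first. Score (rewarded-odor flies − other flies) / total, averaging reciprocal sets, and aim for ten or more replicates per condition.

Call a hit when a line remembers after plain paper but loses less to sucrose than its controls do. Test that genotype-by-treatment interaction, correcting for forty comparisons.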